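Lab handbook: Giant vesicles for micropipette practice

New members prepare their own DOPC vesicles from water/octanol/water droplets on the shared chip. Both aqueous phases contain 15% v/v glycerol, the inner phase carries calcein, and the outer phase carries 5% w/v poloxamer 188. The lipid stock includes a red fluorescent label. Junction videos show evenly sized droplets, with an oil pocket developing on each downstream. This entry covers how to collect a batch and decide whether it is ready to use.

Use the standard formulation, including its 5% poloxamer. That concentration becomes a concern in glycerol-free preparations, where it can rupture vesicles as the octanol pulls away. Even there, outcomes differ between labs for unknown reasons, and one would check a small batch before trying 0.1%. Our solutions contain glycerol, with which 5% is an established working level.

1. Prepare the solutions as listed and match their osmolarities. An imbalance drives water across the membrane, swelling or shrinking the vesicles.

2. Start the chip at its usual pressures and wait for steady droplet formation. Discard the first output, because it often contains irregular droplets and excess oil.

3. Follow the droplets downstream and allow time for their pockets to detach. A vesicle that still carries an oil cap has not finished separating and is unsuitable for aspiration.

4. Transfer a small sample to an observation chamber with a wide-bore tip. Gentle handling limits damage from shear.

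5. Image both fluorescence channels and count closed red outlines filled with calcein. Vesicles show poorly in brightfield, and free oil droplets are no proof of success because broken vesicles leave them too. This routine count confirms that the recipe works in your hands.

6. Record the diameters and the fraction with oil still attached. These values help the next user recognize a worn chip or an aging stock.

7. When qualifying a new lipid stock, add α-hemolysin to one aliquot and leave another untreated. Calcein release from only the treated vesicles supports a single bilayer, because the pore spans just one membrane.

8. Once the sample shows enough filled, cap-free vesicles for your session, collect the remainder at the same settings, so that the batch matches what you inspected.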